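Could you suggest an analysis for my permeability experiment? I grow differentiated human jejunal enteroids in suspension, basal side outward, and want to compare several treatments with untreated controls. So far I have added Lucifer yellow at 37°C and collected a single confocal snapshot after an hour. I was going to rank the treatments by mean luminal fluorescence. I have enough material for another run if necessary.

Enteroids like yours can actively concentrate Lucifer yellow inside an intact lumen, probably because BCRP exports it across the inward-facing apical membrane. Opening the junctions then lowers fluorescence, so your ranking could come out backward. Use the next run to measure retention.

First, check that your controls become brighter than the bath, and note when they level off. This behavior has limited documentation, and not every lab sees it. If your cultures transport little dye, exclusion scoring may still serve.

Otherwise, preload at 100 µM and 37°C for the time you found, likely around 30 minutes. Revisit roughly 40 enteroids per condition over 90 minutes in calcium-containing medium. Compute R as luminal intensity over neighboring bath intensity, and report R(t)/R(0), timed from the end of loading.

Finish with more EDTA than the medium has divalent cations. Half an hour later, previously intact lumens should have faded sharply. Place your threshold between the untreated and EDTA populations, and list nonloaders as ambiguous.

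Because ongoing pumping can conceal modest leaks, also wash the bath dye from parallel wells and follow background-subtracted luminal signal relative to its starting value.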